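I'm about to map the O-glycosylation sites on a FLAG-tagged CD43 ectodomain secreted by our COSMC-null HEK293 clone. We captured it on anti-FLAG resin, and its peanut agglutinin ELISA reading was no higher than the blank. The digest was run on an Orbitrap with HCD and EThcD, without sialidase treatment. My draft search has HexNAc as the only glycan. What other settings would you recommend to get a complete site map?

The most important change is to add Hex1HexNAc1 (+365.1322 Da) beside HexNAc (+203.0794 Da) in your very first search. Make both variable on Ser/Thr, let them share a peptide, and set the modification limit high enough to fill all sites.

Your clone lacks a chaperone but still encodes the synthase C1GALT1. Such cells can make small amounts of core 1 that MS picks up even when the lectin reads blank. Your draft would leave those spectra unassigned and make the protein look too uniform. Not every lab finds this, so test it in your files.

Because you skipped sialidase, inspect m/z 274.092 and 292.103. If either appears, include forms carrying NeuAc (+291.0954 Da each).

For core 1 candidates, look for m/z 366.140 and a precursor 162.0528 Da heavier than the all-Tn peptide. Place the sugars using EThcD, since core 1 plus a neighboring Tn matches galactosylated core 3 in mass. Mark unresolved positions as ambiguous, review leftover hexose shifts, and regard intensity ratios as approximate.

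Should you need CD43 without any core 1, disrupt C1GALT1 itself and check the product.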